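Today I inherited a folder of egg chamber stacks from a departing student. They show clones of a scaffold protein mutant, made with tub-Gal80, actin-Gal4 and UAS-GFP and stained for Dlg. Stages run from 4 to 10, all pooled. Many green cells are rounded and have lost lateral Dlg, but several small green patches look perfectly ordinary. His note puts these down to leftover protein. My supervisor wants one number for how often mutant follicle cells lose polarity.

I should sort by stage and calculate that number only from stages 4 and 5. Once chambers reach stage 6, green need not mean mutant: GFP can escape repression, probably as actin-Gal4 overpowers Gal80. Pooling would then drag penetrance down. His small patches could be recent clones or leaks, and size cannot tell me which. Nobody has given me a leak rate, and the evidence is anecdotal, so I will image matched flies without FLP, stage by stage.

The older stacks get labelled "genotype uncertain". I cannot salvage them by calling Dlg-negative cells mutant. That is circular, and damaged cells can lose Dlg and nuclear GFP while appearing intact.

For late stages I will make fresh clones marked by loss of ubiquitin-driven nuclear GFP, using gentle needle dissection and pipetting only after fixation with 1000 µl tips. I will check for twin spots outside polar and stalk cells, drop patches with condensed DNA and diffuse nuclear signal, and process clone-free control ovaries identically. Leftover protein becomes worth discussing if ordinary-looking mutants survive those checks.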